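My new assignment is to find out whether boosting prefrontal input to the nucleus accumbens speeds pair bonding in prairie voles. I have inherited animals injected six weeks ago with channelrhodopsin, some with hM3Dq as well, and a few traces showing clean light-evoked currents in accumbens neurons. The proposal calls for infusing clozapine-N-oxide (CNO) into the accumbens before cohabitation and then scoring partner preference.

Those traces tell me the connection exists, but I still need to know what CNO does to it. The drug will act on terminals, where hM3Dq can depress transmission. For rat ventromedial prefrontal input to the amygdala, the working expectation is a drop of around a third. Support is slim and findings vary by lab, so voles need their own measurement. Otherwise, I might attribute a bonding effect to a boost that never happened.

I will use slices without cortical source neurons and hold cells at −70 mV in picrotoxin. Every 30 seconds I will give two flashes 50 ms apart, aiming for about 100 pA. After five steady minutes I will add 10 μM CNO, average the closing five minutes, and test 100 × (CNO − baseline)/baseline with a two-sided test.

If the first current shrinks and the second-to-first ratio climbs, I will suspect reduced release, provided voles without hM3Dq show neither change. Counting c-Fos cells would not settle this. Only larger currents would justify running the proposal as written.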